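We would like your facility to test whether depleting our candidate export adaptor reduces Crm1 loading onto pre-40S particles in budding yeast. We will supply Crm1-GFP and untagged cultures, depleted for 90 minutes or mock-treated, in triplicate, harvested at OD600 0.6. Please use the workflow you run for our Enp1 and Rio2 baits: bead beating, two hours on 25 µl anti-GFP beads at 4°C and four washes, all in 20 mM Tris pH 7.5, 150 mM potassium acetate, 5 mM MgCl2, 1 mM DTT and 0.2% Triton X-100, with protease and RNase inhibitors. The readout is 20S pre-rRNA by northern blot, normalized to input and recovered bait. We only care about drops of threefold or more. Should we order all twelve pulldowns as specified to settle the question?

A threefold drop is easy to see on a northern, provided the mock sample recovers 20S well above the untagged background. My only grounds for expecting that are Enp1 and Rio2, which sit stably on the particle. They show that pre-40S survives this buffer. Crm1 is a transport receptor built to let go of its cargo, so its attachment could fail while the particle stays intact. I would then recover plenty of bait with background 20S in both conditions, and neither normalization nor triplicates would help.

This makes failure possible without showing that it happens. Only experimental data on Crm1 pulldowns, still sparse, indicate that this Tris, acetate and Triton recipe can lose even the known cargoes, and that a phosphate recipe for exportins recovers them without added Ran. No single ingredient has been identified as the cause, so I wouldn't just swap the detergent.

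The order should change. I'd prepare extracts in low-salt HEPES, dilute them with two volumes of 25 mM sodium phosphate pH 7.2, 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM vanadate, and wash in that buffer, keeping NP-40 at 0.2% and both inhibitors during binding and washing. I'd process one mock-treated tagged and untagged pair first, and run the rest when 20S enrichment leaves clear room for a threefold drop.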